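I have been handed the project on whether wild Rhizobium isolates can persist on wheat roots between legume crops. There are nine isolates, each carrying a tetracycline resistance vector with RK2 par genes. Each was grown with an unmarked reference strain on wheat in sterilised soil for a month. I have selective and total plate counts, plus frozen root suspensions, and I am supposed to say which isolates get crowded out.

I should measure plasmid retention in all nine before calling any a loser. Even with par genes, some wild isolates shed their vectors, which on selective plates looks just like being crowded out.

I will grow each alone on wheat for a month without antibiotic, plate nonselectively and patch at least 100 colonies onto tetracycline. Nearly complete retention clears that isolate's counts. Otherwise, I will fingerprint sensitive colonies from the frozen mixtures, since they could belong to either strain, and return the isolate's plasmid-free cells to its tally.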